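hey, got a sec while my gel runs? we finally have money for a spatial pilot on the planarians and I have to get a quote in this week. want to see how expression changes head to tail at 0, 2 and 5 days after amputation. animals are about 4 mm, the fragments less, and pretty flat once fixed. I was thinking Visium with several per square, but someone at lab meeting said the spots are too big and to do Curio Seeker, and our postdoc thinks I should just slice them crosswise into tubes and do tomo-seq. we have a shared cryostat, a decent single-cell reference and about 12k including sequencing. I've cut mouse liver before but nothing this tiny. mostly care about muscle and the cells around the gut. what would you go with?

I'd go with Seeker. Standard Visium's 55 µm spots would blend gut with its neighbours and muscle with epidermis. Seeker's 10 µm beads still mix cells and give sparse counts, but your reference makes deconvolution with something like RCTD realistic. Tomo-seq is better if you mainly want well-replicated head-to-tail profiles, but it loses which cells sit beside the gut.

- Get a quote for six 3 × 3 mm tiles, two per time point, with several fragments each. Check the minimum kit size and include roughly 200 million read pairs per tile, confirming that with the vendor. 12k could be tight, so price four tiles too, mixing time points.
- Practise on spare fragments first. The standard workflow uses fresh-frozen tissue, so ask before fixing anything. Chill them to stop them moving, wick off water, line them up in OCT and freeze promptly.
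- Cut 10 µm sagittal sections, which give you head to tail, body wall muscle and gut together. Horizontal ones show gut branching better, but it's easy to trim straight through the muscle.
- Starve the animals for a week, and photograph each block so you know which end is which.

Only use tiles once your practice sections are intact with good RNA. If that won't come together, do tomo-seq and follow up the hits with HCR.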